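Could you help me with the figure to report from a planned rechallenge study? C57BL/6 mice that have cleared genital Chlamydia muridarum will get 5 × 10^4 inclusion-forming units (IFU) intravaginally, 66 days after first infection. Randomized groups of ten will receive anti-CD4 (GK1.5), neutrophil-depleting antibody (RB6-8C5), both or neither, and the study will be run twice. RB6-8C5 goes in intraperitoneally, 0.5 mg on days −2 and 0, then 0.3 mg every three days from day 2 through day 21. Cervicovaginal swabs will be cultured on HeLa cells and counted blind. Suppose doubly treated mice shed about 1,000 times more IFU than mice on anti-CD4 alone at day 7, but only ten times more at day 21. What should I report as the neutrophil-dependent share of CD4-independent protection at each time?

The obvious reading is that neutrophils account for 99.9% of protection at day 7 and 90% at day 21, with other mechanisms gradually taking over. Those percentages, however, are reductions in shedding. A share of protection would also need a nonimmune, CD4-depleted reference group.

The late comparison further assumes that neutrophils are still absent, and repeated dosing doesn't ensure that. RB6-8C5 depletes well for several days, but the marrow responds with increased output, including immature Gr-1-low cells that escape removal. Anti-CD4 should blunt the mouse's response to rat IgG, but it won't prevent this rebound. Three weeks is ample time, and neutrophils returning to the genital tract would shrink the gap, just as you describe. Running the study twice would reproduce the same problem.

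Count neutrophils in blood and, using satellite mice, genital tissue on days 7, 14 and 21. Use histology or markers independent of Gr-1 and Ly6G, since bound antibody can mask those epitopes. RB6-8C5 also removes some Ly6C-positive monocytes, so attributing the effect specifically to neutrophils needs a more selective depletion.

I wouldn't report a share at either time. Report that anti-Gr-1 increased shedding in CD4-depleted mice by about 3 logs at day 7 and 1 log at day 21, with confidence intervals. The early result supports a major role for Gr-1-positive cells, but the late one cannot distinguish a declining role from failing depletion.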